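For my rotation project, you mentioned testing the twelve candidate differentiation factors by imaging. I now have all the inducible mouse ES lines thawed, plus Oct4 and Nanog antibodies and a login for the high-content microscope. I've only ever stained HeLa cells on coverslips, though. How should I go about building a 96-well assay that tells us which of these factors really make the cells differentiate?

I'd grow each line with and without dox in serum/LIF, fix plates at 24 and 72 hours, then score the fraction of cells that have lost Oct4 and Nanog. The early plate matters because potent factors can act within a day. Their cells then divide slowly and die more often, so nonresponders can take over the well. Protein loss can lag, so measure staining intensity too.

Start with a pilot plate of parental cells at 500, 1,000 and 2,000 cells per well, comparing normal medium against LIF withdrawal plus 1 µM retinoic acid. Choose the density that separates these controls cleanly and stays subconfluent at 72 hours. If you have a known driver such as Gata6, check the timing with it at 12, 24, 48 and 72 hours.

Use black, optical-bottom plastic plates. Gelatin may do, but laminin gives flatter colonies that are easier to segment. Fill the outer wells with PBS and put six lines on each plate, with three wells per condition. Include parental cells with and without dox, the retinoic acid control and secondary-only wells on every plate. Leave freshly seeded plates on the bench for 20 minutes so cells settle evenly. Add 1 µg/ml dox the next day and feed daily.

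Staining is much like HeLa, except that colonies lift easily, so pipette gently down the wall and never let wells dry. Fix in 4% formaldehyde for 15 minutes, permeabilize in 0.3% Triton for 10, and block in 3% BSA for an hour. Use 50 µl of primaries overnight at 4°C, starting around 1:200, and check that they come from different species. Follow with secondaries at 1:500 and DAPI for an hour, washing three times after each antibody step.

Image about nine fields per well at 20x with fixed exposures, segment nuclei on DAPI, and set thresholds from your controls. Nanog varies naturally in serum, so its loss alone is weak evidence. Record cell counts, since a sparse well can mean either toxicity or strong differentiation, and repeat on three separate days, treating each day as one replicate.

Call hits at either time against each line's own no-dox wells, then confirm them with lineage markers such as Gata6, Brachyury, Sox1 and Cdx2, and by failure to form alkaline phosphatase-positive colonies on replating without dox. Before dismissing a negative, check that it induced and retest without LIF, which can reveal weaker factors.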